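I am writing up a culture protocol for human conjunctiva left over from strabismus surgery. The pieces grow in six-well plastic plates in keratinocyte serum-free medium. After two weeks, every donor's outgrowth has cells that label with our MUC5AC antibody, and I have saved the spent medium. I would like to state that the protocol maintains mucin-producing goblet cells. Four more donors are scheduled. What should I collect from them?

Above all, freeze RNA and protein from each donor's dispase-isolated epithelium on the day of surgery. Labeling and mucin release can outlast synthesis, possibly through leftover granules, so your slides and medium cannot support the claim. On plastic without serum, expect most of the transcript to disappear in about a week.

Take sister outgrowths, without explants, at one and two weeks, and make three measurements.

1. Determine retained MUC5AC mRNA as 2^−(ΔCq of outgrowth − ΔCq at surgery), provided efficiencies approach 100%. ΔCq is MUC5AC Cq minus the mean for CYC1, ATP5B, RPL13A and TOP1.
2. Blot reduced lysates on a 3–8% Tris-acetate gel, measuring MUC5AC from about 500 kDa upward per microgram.
3. Measure stored and released mucin separately by UEA-1 lectin assay, per total cell protein, over matching collection intervals.

Claim production only if mRNA stays quantifiable, large protein stays clear, and every measure holds through the second week. Report losses since surgery as well. Absent transcript with working controls means failure. These criteria have little validation, so set tolerances from your own sister wells.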